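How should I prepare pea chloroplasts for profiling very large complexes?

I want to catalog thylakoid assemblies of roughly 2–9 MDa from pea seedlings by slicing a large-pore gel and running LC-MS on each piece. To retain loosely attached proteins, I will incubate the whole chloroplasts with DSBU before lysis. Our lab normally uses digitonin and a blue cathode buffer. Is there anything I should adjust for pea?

Best answer: Solubilize with 1% SDS once the chloroplasts are cross-linked. The DSBU bridges now hold your complexes together, but they also leave the membranes hard to dissolve. Expect digitonin to release little and dodecyl maltoside to miss most of your size range.

Give the chloroplasts two hours at room temperature with 1 mM DSBU (10% DMSO, 0.3 µg chlorophyll/µL). Then double the volume with 2% SDS in 50 mM imidazole at pH 7.0, 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. Leave that for 20 minutes, spin at 20,000 × g for two minutes, and load 20 µg chlorophyll's worth. Skip Coomassie entirely and use 0.1% SDS at the cathode. Climb to 100 V across 45 minutes and on to 460 V across 18 hours.

This rests on limited Arabidopsis work, so run your pea material with digitonin, dodecyl maltoside and Triton X-100 alongside, plus an SDS lane lacking DSBU. Judge by summed iBAQ and cross-links per high-mass slice, since SDS lanes can look deceptively pale. Your masses will only be apparent.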